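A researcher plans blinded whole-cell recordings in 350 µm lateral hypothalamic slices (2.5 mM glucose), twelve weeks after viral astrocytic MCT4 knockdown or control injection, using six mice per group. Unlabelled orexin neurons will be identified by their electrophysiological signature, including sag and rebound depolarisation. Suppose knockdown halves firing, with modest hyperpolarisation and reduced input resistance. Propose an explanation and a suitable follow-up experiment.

The likeliest explanation is that knockdown reduces lactate export from astrocytes, leaving orexin neurons short of fuel and allowing ATP-sensitive potassium (KATP) channels to open. The best follow-up is to test whether bath lactate restores firing, and whether a KATP blocker does the same.

The three changes fit together. Lower input resistance suggests that a conductance has opened, and hyperpolarisation points towards potassium. Because orexin neurons rest close to threshold, a few millivolts can halve their firing. Simply losing a tonic excitatory conductance would tend to raise input resistance.

Since the cells are unlabelled, could neighbouring melanin-concentrating hormone neurons have been included and lowered the average? These cells are usually silent and more hyperpolarised, but they lack the characteristic combination of sag and rebound depolarisation. Those features are tested with current steps, so they remain usable in an orexin neuron that has slowed. Halving the mean would require roughly half of the knockdown sample to be misidentified silent cells, with almost none among controls. With distinct signatures and blinded selection, that is implausible, and an occasional error would not change the interpretation.

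For the follow-up, record a baseline in 2.5 mM glucose, add about 5 mM sodium L-lactate with pH and osmolarity matched, and then wash it out. Lactate enters neurons through their own transporters, bypassing the astrocytic defect, so it should bring firing, membrane potential and input resistance towards control values, with little effect in control slices. In separate cells, apply about 200 µM tolbutamide, which should depolarise knockdown neurons more than controls and occlude further rescue by lactate. Compare the responses with mouse as the replicate. Rescue by both would support a lactate shortage acting through KATP channels, whereas rescue by tolbutamide alone would implicate the channels but suggest that acute lactate supply is not the whole defect.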